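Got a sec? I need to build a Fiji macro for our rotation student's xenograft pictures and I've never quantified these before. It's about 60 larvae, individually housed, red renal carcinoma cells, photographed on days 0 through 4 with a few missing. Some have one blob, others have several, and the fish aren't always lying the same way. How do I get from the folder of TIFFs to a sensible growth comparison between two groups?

I'd measure total red area per larva per day, divide by that fish's day 1 area, and compare the fold changes. Day 1 makes a better baseline because many injected cells die overnight. Sum the blobs, since they split and merge.

Name the files consistently, like fish07_day2.tif, and keep group assignments in a separate sheet so you can work blind. Check that magnification, exposure and bit depth match throughout. Then use Plugins > Macros > Record on one image and paste the commands into a getFileList loop.

For each file, have the macro take the red channel, subtract background with a rolling ball radius larger than your biggest graft, and blur with a sigma of 1 pixel. Pause with waitForUser to draw a generous outline that excludes autofluorescent gut and debris, which should take about an hour for the whole set. Apply one fixed threshold, chosen on a dozen bright and dim images, because automatic thresholds shift with each picture. Run Analyze Particles with a minimum size of about half a cell, then write one CSV row with fish, day, total area, blob count and integrated intensity. Save an outline overlay too, and flip through these before trusting the numbers.

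Rotation within the picture doesn't matter, but a fish rolled onto its back presents a different area, so exclude those images while still blind. If many are rolled, lean on integrated intensity, which usually suffers less provided nothing is saturated. Leave missing images blank, and record zero only when the graft has really gone.

Plot each fish's trajectory, then compare log2(day 4/day 1) between groups with Welch's t-test, or use Mann-Whitney on the plain ratios if some grafts vanished. If many lack day 4, fit a mixed model to log area over days 1 to 4, with a random intercept and slope per fish, and test the group by day interaction. Yolk grafts can rise and then fall by day 4, though this varies between labs and lines, so check your curves while still blind. If they peak, fix one peak day for all fish and compare peak/day 1 and day 4/peak instead, since a single ratio or slope would mix growth with loss. Report deaths per group alongside, since losing heavily burdened fish can hide growth.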